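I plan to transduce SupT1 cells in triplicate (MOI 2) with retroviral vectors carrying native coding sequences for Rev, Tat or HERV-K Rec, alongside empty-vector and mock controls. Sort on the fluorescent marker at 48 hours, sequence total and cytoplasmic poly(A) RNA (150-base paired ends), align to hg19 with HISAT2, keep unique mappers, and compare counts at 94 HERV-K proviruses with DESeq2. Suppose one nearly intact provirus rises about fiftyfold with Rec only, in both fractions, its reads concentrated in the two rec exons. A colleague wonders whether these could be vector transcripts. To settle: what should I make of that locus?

The Rec vector carries native HERV-K sequence and makes abundant polyadenylated RNA, which will appear in both total and cytoplasmic libraries. Because hg19 contains no vector, HISAT2 must place those reads on endogenous proviruses, and it can split them across the rec splice junction.

Keeping unique mappers does not prevent this. Unique only means that one position in the supplied reference fits best. Paired 150-base reads can cover enough distinguishing bases to favour the provirus closest to the cloned sequence, so the vector signal can pile up on one locus. The empty vector, Rev and Tat lack this sequence, which explains the specificity, and triplicates would simply reproduce the error.

Coverage is the strongest clue. Real induction should raise reads across the transcribed LTR sequence and untranslated regions, and usually gag, pol and env too. Rec-mediated export should favour intron-containing RNA in the cytoplasm. Reads concentrated in the two rec exons instead match the insert.

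I should realign with the full vector sequences added, look for pairs joining rec to vector backbone, and recount with rec coding sequence masked at all proviruses in every sample. Any real response must show up in locus-specific reads outside the insert. A codon-altered Rec construct would separate the two sources experimentally.

My colleague is almost certainly right. The fiftyfold rise is best read as misassigned vector RNA, and I should not report this provirus as induced by Rec.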